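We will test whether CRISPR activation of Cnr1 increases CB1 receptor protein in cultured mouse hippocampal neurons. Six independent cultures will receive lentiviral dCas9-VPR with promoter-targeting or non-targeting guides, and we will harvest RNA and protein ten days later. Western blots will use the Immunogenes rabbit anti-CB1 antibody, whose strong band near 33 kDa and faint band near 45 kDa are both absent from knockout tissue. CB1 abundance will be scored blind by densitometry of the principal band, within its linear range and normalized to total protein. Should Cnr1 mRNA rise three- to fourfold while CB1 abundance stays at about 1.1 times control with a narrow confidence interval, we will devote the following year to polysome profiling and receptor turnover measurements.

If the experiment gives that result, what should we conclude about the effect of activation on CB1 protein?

Mouse CB1 has 473 amino acids, which at about 110 daltons each gives roughly 52 kDa before glycosylation. The band being scored runs near 33 kDa, more than a third below that. Membrane proteins often migrate fast because they bind detergent unusually and unfold incompletely, which could readily account for the 45 kDa band. It is a less comfortable explanation for a gap of nearly 20 kDa, equivalent to about 170 residues. The principal band may therefore be a fragment or a shorter form.

Its absence from knockout tissue argues strongly against an unrelated cross-reacting protein, but a CB1 fragment would disappear too. Nor does its strength show that it represents most of the receptor. Intact CB1 can aggregate when heated and then enter the gel or transfer poorly, while a smaller piece is recovered well. If the faint band supplied a tenth of the signal, it could triple while the score stayed flat, and even the sum of both bands would rise only to about 1.3 times control.

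Other explanations are less troubling. A three- to fourfold rise in mRNA would show that activation worked. Ten days should allow substantial accumulation even with a few days for viral expression and a receptor half-life of a day or two. Linear, blinded densitometry across six cultures makes saturation and noise unlikely, although the narrow interval describes only the band measured.

A fragment made in constant proportion to the receptor would track it faithfully, so the flat result could be real. That proportionality is untested, however, and a product of limited processing capacity might stay constant while intact receptor rises.

I would conclude only that activation leaves the 33 kDa immunoreactive species nearly unchanged, with its effect on full-length CB1 unresolved. I am confident in that limit, though I cannot say whether the receptor actually rises. Before committing a year, the authors should measure receptor abundance by saturation radioligand binding in membranes from activated and control cultures, using knockout material to confirm specificity. If binding sites increase, the apparent mismatch with mRNA largely reflects the blot. If they also stay flat, the translation and turnover work would be well motivated.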